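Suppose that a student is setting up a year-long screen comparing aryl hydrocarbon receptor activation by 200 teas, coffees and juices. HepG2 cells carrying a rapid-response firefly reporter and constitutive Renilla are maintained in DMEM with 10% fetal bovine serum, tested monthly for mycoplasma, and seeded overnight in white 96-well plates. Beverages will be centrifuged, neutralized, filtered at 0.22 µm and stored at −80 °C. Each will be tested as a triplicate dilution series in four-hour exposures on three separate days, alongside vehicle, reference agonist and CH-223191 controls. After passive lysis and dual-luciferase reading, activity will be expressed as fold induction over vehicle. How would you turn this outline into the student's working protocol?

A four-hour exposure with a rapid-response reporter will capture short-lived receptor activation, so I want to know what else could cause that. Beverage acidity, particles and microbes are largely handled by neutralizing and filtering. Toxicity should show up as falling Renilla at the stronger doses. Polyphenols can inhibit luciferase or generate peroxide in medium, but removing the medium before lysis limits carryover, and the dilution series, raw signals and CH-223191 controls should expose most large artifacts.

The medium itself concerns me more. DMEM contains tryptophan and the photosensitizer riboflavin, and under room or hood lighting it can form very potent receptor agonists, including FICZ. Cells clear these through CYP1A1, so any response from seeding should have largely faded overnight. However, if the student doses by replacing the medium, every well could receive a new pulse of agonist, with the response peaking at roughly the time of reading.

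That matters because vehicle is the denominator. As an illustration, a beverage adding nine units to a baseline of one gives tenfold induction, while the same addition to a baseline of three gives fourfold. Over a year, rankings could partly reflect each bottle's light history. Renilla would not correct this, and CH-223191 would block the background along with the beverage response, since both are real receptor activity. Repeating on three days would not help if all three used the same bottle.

Can I remove the source altogether? Dark storage would not eliminate agonists already formed, and overnight medium still contains tryptophan and serum, so I cannot assume either gives a quiet baseline. Even a steady background would compress weak responses. Four hours is short enough that the cells should cope in simple saline.

I would seed as planned, then remove the medium, rinse gently and dose in 100 µL of warm PBS, starting beverages at 10% by volume with matched vehicle and checking attachment before lysis. Before screening, the student should confirm on several days that the reference agonist responds and that the PBS vehicle signal is low, stable and barely reduced by 10 µM CH-223191. The rankings will describe activity in PBS, since serum proteins could bind agonists unequally and reorder them.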